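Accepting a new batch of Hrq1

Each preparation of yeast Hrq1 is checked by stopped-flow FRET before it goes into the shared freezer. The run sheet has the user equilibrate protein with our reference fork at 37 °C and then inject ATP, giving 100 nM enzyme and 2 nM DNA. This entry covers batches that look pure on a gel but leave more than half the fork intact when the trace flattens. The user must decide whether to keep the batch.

The protein meets DNA before it sees ATP. That order alone can roughly halve the Hrq1 plateau, so a good batch may look defective.

1. Incubate a second aliquot with ATP and magnesium for five minutes at 37 °C, then start with DNA. Run the usual order alongside with the same wait and final concentrations, including 2 mM ATP and 10 mM magnesium, so that only order differs.
2. Calculate basal kcat × syringe enzyme concentration × time, because ATP is consumed during the wait.
3. Fit one or two exponentials and compare total amplitudes and rates, since both can rise.
4. Repeat with the monomer fraction from size exclusion. Oligomers can perform worse, although monomers also benefit from meeting ATP first.
5. Include an ATPase-dead mutant to verify that the gain requires hydrolysis.
6. Log the order, fork and turnover regime, because the yield depends on all three.

If both plateaus stay equally low, check inactivation, reannealing and ATP depletion. Evidence beyond Hrq1 is lacking, so try other helicases both ways.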